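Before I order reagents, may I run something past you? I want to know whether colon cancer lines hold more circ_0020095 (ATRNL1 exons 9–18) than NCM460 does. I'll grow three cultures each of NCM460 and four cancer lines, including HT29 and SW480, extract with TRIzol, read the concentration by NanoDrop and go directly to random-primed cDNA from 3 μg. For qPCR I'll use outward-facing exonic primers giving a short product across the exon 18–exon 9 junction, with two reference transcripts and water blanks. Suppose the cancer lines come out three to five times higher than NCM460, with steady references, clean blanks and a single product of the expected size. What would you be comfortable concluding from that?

TRIzol extraction can carry over genomic DNA, which NanoDrop counts as RNA and water blanks cannot reveal. However, outward-facing primers diverge on the normal locus. Even a tandem duplication would ordinarily leave intronic sequence between exons 18 and 9, preventing the expected short product. An almost exact exon fusion would be needed in several independent lines, which is very unlikely.

Residual phenol can inflate the concentration reading, guanidinium can inhibit reverse transcription, and 3 μg exceeds some kits' capacity. These effects would largely be shared by the references, whose steadiness argues against a three- to fivefold distortion. Random priming is appropriate for a circle lacking a poly(A) tail.

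Reverse transcriptase can also switch templates, creating apparent junctions from linear RNA. Such events are generally rare and favour short repeats, so a dominant product matching an annotated back-splice is much more likely to come from the circle. Repeated copying around a circle can inflate its absolute signal, but should do so similarly in every line.

The reasonable conclusion is that these four cancer lines contain about three to five times more circ_0020095 than NCM460, relative to the references, as measured by its junction. The plan is suitable for that comparison. Sequencing the product once and checking RNase R resistance would formally confirm identity and circularity. The result would not distinguish increased back-splicing from higher ATRNL1 transcription, or establish a general difference between tumours and normal colon.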